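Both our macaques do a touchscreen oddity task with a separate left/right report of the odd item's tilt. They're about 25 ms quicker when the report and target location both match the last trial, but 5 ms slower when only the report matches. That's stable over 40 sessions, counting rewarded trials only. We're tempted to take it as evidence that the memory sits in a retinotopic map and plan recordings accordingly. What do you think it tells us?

It tells you that memory for the last response is linked to target location, but not that the location is coded retinotopically. A benefit when both repeat and a small cost when only one does is the classic pattern of location-response binding. If gaze and head position are similar across trials, retinal, screen and body coordinates all predict it. On a touchscreen it could also reflect repeating a movement sequence, if they touch the target before reporting.

Before committing to recording sites, I'd run five to ten eye-tracked sessions per animal with fixation varying between two points, one item spacing apart. After a fixation shift, the target can repeat its screen position, its retinal position or neither. Match eccentricity, keep the report buttons fixed, and include unshifted trials to check whether shifting itself abolishes the effect.

If the report repetition benefit follows retinal position, eye-centred areas such as LIP or FEF become reasonable candidates, though they might only read out the memory. If it follows screen position, shift the whole array next to test for array-relative coding.

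Meanwhile, check all four combinations of location and report repetition in your existing data, using pairs of consecutive rewarded trials. Binding also predicts a cost when the location repeats but the report changes.

Look further back too, since older responses may help at other locations even when the last one doesn't. This is tentative in humans and may not hold in macaques. Code lags one to eight before dropping unrewarded trials, then estimate same-location and different-location benefits for all lags in one regression. If older reports transfer, check whether the benefit falls with distance before treating other locations as a baseline in your recordings.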